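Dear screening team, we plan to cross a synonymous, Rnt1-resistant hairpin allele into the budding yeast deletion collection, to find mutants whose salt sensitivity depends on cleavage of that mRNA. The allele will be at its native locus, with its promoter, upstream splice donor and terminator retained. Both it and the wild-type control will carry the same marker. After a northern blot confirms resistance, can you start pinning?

A marker effect would be the first worry, but both strains share the marker. Our hesitation is that the query is validated only for what it has lost. Substituted bases can also carry a meaning of their own, opening another path to the very outcome you meant to prevent.

With the donor retained, a newly created acceptor could draw this RNA into splicing and probably decay. Rescue would be weakened across the plates, and modest true hits could be scored as independent of cleavage.

Please hold the crosses, since complete resistance doesn't guarantee complete rescue. Examine the edited region for new acceptor motifs, and look for new junctions by RT-PCR. In one responsive background, compare the allele with a functional in-frame deletion of a few hairpin-tip codons, a donor mutant, and a substitution-plus-donor mutant. If only the double mutant matches the deletion, suspect added splicing and send us the deletion, once its junctions are checked. If the two hairpin alleles agree and add no junctions, we can pin either.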